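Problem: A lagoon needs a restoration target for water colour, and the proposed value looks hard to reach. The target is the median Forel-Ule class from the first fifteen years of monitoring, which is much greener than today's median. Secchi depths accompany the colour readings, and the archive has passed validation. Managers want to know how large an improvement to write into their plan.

Check every baseline year for classes of 12 or more in turbid samples, with Secchi depths of roughly 2 m or less. Early observers may have carried only the Forel set (1-11) without the Ule set (12-21), so brown water received greener numbers that still pass validation. If high classes are nearly absent, yet common in comparable full-scale samples, exclude that entire period even without a documented equipment change. Removing only its turbid rows favours clear water. Recalculate the target from years when Ule classes appear consistently, or base it on Secchi depth.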